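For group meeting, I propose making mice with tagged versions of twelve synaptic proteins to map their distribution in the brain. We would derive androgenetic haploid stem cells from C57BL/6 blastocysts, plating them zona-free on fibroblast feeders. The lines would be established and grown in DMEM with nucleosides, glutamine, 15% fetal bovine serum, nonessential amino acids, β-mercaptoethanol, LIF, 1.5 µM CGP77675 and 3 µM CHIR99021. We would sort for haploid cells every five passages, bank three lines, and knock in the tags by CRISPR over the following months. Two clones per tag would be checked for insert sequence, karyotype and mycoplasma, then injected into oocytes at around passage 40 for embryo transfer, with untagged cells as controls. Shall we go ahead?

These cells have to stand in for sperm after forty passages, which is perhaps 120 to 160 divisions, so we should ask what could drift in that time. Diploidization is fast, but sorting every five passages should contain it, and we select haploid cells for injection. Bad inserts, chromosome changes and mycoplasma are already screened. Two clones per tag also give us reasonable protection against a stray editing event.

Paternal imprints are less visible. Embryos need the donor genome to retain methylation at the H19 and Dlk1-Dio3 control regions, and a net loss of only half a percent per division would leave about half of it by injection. Is leaving out the MEK inhibitor enough to hold those marks for forty passages? First principles can't settle that, and the answer so far rests on a small amount of experimental data from long-term culture. With Src and GSK3 inhibitors in serum, early passages look good, but imprint methylation and birth rates later decline. Serum is the likely cause, though that isn't proven. It can't simply be omitted, because outgrowths started without it tend to fail at passaging.

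We should therefore plate the blastocysts in the proposed medium, then switch permanently after one or two passages to serum-free DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. We'll keep the feeders, LIF, 1.5 µM CGP77675 and 3 µM CHIR99021 throughout, and sort as planned. Bisulfite sequencing of the H19 DMR and IG-DMR at banking and again in every edited clone will reveal any drift, since even a good line can yield a poorly methylated clone. With that change we can go ahead, injecting only clones highly methylated at both.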